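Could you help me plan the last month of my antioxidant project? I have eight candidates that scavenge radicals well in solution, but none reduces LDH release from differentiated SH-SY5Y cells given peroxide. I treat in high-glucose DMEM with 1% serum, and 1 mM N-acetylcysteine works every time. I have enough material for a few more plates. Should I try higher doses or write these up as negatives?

Spend those plates on a retest in Neurobasal-A, free of phenol red and serum, with 0.4% antioxidant-free B27 and antibiotics. Switch the cells the day before dosing. Your present medium can mask a real protectant, and N-acetylcysteine gives no warning because it is effective in both.

Use the first plate to check candidate toxicity and retitrate peroxide, which will probably hit much harder. Include a dose that reproduces your current injury. Next, give candidates and peroxide together for 24 hours. Space concentrations tightly, since simply going higher can jump past protection into toxicity. Keep your control and add 5 µM carnosic acid, which is sensitive to the medium. If that fails too, examine its stock and the injury level before believing other negatives.

Read WST-1 as well as LDH, with cell-free interference wells. To claim a medium effect, you will need concurrent DMEM plates and an interaction test.

This advice rests on sparse evidence, and some antioxidants fail in either medium. State the medium and injury level with whatever you report.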